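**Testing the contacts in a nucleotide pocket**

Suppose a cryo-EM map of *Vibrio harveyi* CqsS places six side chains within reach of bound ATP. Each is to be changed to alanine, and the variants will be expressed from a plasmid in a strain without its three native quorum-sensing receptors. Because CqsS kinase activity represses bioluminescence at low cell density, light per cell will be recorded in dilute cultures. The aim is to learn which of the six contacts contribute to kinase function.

Pair the light measurement with an autophosphorylation assay, especially for every variant that looks normal. Purify each protein alongside wild type and an inactive control such as E191A. Incubate matched quantities with [γ-32P]ATP, stop the reactions at the same times, and examine the radioactive bands on a gel, repeating to confirm any difference.

The extra work is needed because the reporter detects dead kinases but can miss badly weakened ones. The ATP-site variants H324A and S374A give full repression from a plasmid, yet label much less than wild type. Their defect is known from reproducible band intensities and has not been expressed as a rate. Residual activity probably suffices for repression, although rescue by the cell's ATP or membrane remains possible. Judged by light alone, real contacts would be dismissed.

Interpret the two readouts together. A bright culture indicates loss of function once receptor expression is confirmed, since an absent receptor also leaves cells bright. A dark culture with weak labeling should be reported as "impaired in vitro." Call a contact dispensable under these conditions only when both readouts match wild type.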